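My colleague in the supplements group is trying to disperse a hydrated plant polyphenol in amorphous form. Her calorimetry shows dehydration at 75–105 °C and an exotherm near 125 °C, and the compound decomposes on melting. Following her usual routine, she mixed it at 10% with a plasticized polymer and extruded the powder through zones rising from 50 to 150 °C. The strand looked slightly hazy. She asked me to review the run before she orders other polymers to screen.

Move the hydrate to a second feeder, so that it enters already melted and cooled carrier immediately before a 90° kneading block. The exotherm hints that the polyphenol becomes disordered as it dries and then crystallizes again. During her gradual ramp, that opportunity may have passed before the carrier was fluid enough to absorb it. New polymers could fail for the same reason.

She should melt the polymer and plasticizer through two upstream kneading blocks, then try about 90 °C from the addition port to the die. The measured melt must stay below the onset of the exotherm, with enough plasticizer to give roughly 1,000–10,000 Pa·s. The powder should remain fully hydrated until use, and its feed rate should be dry throughput × 0.10 / (1 − water fraction).

This approach rests on carbamazepine in one matrix and may not transfer. She can test it by processing the crystalline anhydrous polyphenol identically and viewing both strands under polarized light, which also helps distinguish crystals from bubbles. Remaining crystals call for stronger mixing or less polyphenol before more heat.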